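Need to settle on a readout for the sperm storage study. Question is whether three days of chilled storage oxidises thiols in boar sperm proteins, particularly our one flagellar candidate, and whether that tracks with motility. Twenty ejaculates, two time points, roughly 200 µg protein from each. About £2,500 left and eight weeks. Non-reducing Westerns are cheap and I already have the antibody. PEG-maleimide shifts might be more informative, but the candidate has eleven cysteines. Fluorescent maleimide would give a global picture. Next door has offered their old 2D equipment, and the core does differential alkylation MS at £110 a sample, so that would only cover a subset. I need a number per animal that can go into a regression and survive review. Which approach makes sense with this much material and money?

I'd use a biotin switch followed by a reducing Western with your existing antibody. It gives a fraction oxidised per sample, and the antibody always sees reduced protein. Eleven cysteines would probably make PEG shifts unreadable, while non-reducing blots miss many internal disulfides.

Wash off the extender, quench in TCA and block 100 µg with 50 mM NEM in SDS. Reduce with DTT, then label with biotin-HPDP, precipitating after each step. Capture on streptavidin, elute with DTT and blot against an input dilution series. Allow roughly £900.

Spend two weeks piloting on spare semen, including no-DTT and fully reduced, unblocked controls. Check that the candidate dissolves and isn't already mostly captured on day zero, since flagellar proteins are often disulfide-rich and one bond suffices for capture. If it is, label free thiols directly with fluorescent maleimide, immunoprecipitate and measure fluorescence per unit candidate.

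Use another 20 µg for fluorescent maleimide gels, normalised to total protein, as your global measure. Skip the 2D equipment. MS on four pairs (£880) could then identify the responsive cysteines.

Process pairs together, with a pooled reference on every gel, and regress change in motility on change in oxidation. If any boars contributed several ejaculates, include boar as a random effect.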